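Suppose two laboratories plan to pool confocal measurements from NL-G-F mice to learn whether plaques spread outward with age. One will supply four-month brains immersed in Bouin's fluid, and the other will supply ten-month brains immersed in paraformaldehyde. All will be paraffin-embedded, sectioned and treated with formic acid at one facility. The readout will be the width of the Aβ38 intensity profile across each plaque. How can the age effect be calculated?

Each width reflects both the original deposit and its preparation. Paraformaldehyde gives these plaques Aβ38 halos, whereas Bouin's gives compact outlines. Therefore:

Old paraformaldehyde width − young Bouin's width = age difference within paraformaldehyde + fixative difference in young mice.

Plaques could thus appear to spread without changing. To separate the terms, immerse one hemisphere of every mouse in each fixative, then process and image identically. Subtracting within animals gives the fixative difference, although it cannot show which width is native. Adopt this paired design, report any fixative dependence, and calculate age differences only within one fixative.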